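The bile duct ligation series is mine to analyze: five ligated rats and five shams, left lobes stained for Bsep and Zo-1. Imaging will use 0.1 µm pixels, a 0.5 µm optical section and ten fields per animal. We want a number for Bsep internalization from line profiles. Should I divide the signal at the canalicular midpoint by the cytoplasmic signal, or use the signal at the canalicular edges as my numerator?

The midpoint is appealing, since that is where I picture the membrane being densest. But the section is thinner than the channel, and the channel isn't evenly filled. Whenever a small window can land on either substance or empty space, a low reading has two meanings, and chance placement gets mixed into the biology.

Here the substance is microvilli and the space is lumen. A sham canaliculus cut through its lumen could pass for one that has lost Bsep. That explanation is only probable, but center ratios do discriminate less well, and I would risk understating the effect of ligation.

So I'll use the edges, located by Zo-1, because two equally bright junction peaks put membrane in the focal plane. I'll accept profiles with peaks 0.8–2.5 µm apart, heights within 15%, and a valley below 20% of the lower peak, keeping the best 20–30 per image. My numerator will be Bsep in 0.5 µm windows on both peaks. My denominator will be the next 0.5 µm outward plus a deeper 1 µm of cytoplasm, again on both sides. The midpoint goes into neither.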